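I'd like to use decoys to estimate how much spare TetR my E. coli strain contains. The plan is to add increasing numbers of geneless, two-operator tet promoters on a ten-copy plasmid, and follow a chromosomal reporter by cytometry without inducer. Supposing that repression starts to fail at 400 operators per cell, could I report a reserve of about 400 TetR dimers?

Best answer: You would be counting protein by counting the sites offered to it, which assumes that each site is filled. Occupancy also depends on a site's neighbourhood. Promoters can fire with nothing downstream, and this may hamper binding, though the cause remains uncertain.

Since your operators are embedded in promoters, you will need more of them to remove a given amount of TetR. Treating each as one captured dimer would tend to inflate the reserve, making a property of the decoy look like a property of the strain.

Site for site, TetR is drawn off more effectively by bare operators than by those in intact promoters. Make a second length series on that backbone, using varied 10–30 bp spacers, omitting sigma factor binding elements and ending with a terminator. Plot both series against repeats × operators per repeat × plasmid copies, with the empty backbone as zero. Leak should rise at fewer bare sites. Even those needn't all be occupied, so report each threshold as sites of that architecture, without converting it into dimers.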